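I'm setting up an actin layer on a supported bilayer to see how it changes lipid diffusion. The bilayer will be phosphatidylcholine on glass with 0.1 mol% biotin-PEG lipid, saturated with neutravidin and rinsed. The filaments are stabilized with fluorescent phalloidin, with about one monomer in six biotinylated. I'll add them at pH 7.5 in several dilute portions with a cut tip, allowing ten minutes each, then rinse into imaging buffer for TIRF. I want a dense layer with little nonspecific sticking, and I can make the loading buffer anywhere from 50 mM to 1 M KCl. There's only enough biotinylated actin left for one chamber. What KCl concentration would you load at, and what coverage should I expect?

At 0.1 mol% biotin lipid, you have a potential anchor about every 25 to 30 nanometers, and your filaments carry a biotin about every 16 nanometers. A filament that gets close enough should therefore attach at many points. The question is how many get that close within each ten-minute addition.

Actin is strongly negative at pH 7.5, neutravidin is mildly negative, and each bound filament makes the surface less welcoming to the next. The screening length falls from about 1.4 nanometers at 50 mM KCl to 0.4 at 500 mM. Low salt should still give binding, but I expect stronger screening to help filaments reach anchors and cross one another. Going to 1 M adds little more.

Salt could destabilize bare actin, but phalloidin should protect yours, even when dilute. Biotin binding and an already formed phosphatidylcholine bilayer should tolerate it too, and potassium is a poor bundling agent. Filaments held at many points should stay put when you lower the salt.

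The image needs some care, because TIRF shows phalloidin near the glass, whether or not the actin is anchored. Hovering filaments and free dye also glow, but your rinse should remove both. Filaments stuck to bilayer defects would remain, though a continuous membrane should offer few such places. The larger distortion is that an eight-nanometer filament appears about 250 nanometers wide, so a field can look full while most lipid remains uncovered.

I would load at 500 mM KCl and expect an overlapping mesh across most of the field, with gaps mostly below a micron and only a few percent to a tenth of the membrane physically covered. Step the salt down gently, and compare diffusion before and after loading in the same imaging buffer. I am fairly confident you will get a dense, specifically attached layer, but less sure of the exact coverage or the gain over low salt.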